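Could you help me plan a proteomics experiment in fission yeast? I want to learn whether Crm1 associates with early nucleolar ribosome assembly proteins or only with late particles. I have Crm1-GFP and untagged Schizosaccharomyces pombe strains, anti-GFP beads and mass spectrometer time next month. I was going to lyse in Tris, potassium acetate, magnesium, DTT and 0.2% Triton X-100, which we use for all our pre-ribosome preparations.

Settle the buffer before using your instrument time. In budding yeast, your mixture works for assembly factors yet can yield Crm1 with no pre-ribosomes attached, early or late. You could mistake that loss for biology.

1. Make 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF and 0.1 mM sodium vanadate, with protease inhibitors. Adopt all of it, since changing only the detergent may not suffice. GTP-locked Ran is unnecessary.
2. Lyse in this buffer with 0.5% NP-40 Alternative, then dilute to 0.2%.
3. Bind to 25 µl of beads for two hours at 4°C, and wash four times at 0.2% NP-40.
4. Pilot this beside your usual buffer on one divided harvest, with untagged controls. The evidence is thin and comes from budding yeast.
5. Confirm recovery of the bait and of pre-40S and pre-60S components. Without those known cargoes, missing nucleolar proteins tell you nothing.

Report hits as associations, because recovery in EDTA does not establish that particles stayed intact.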